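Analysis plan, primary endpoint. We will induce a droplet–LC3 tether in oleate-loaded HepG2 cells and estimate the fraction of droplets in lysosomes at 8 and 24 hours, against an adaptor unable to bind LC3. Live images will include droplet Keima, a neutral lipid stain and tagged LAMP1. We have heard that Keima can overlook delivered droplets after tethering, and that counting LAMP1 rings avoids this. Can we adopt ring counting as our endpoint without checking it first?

No. Ring counting is the first alternative worth trying, but its value depends on accurate enclosure calls and on how much Keima misses. Tethering in HepG2 cells does reduce lysosomal acidity signals and does cause triglyceride export by lysosomal exocytosis. We therefore expect a Keima undercount, though we cannot put a size on it in advance.

In both arms and at both times, we will identify fully enclosed droplets without requiring LysoTracker staining, which itself depends on acidity. Our provisional cutoff will be the 99th percentile of acid-to-neutral Keima ratios for droplets in neutralized cells. We will count enclosed droplets passing it before and after clamping at pH 4.5. Those failing beforehand were delivered but missed. The clamp also acidifies free droplets, so it tests only whether the reporter can respond.

Parallel wells will provide cellular and medium triglyceride after 6 hours without serum, because neither count captures exported cargo.

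If many enclosed droplets fail and rings can be called reliably, we will try enclosure as the endpoint, with export reported beside it. If nearly all pass everywhere, we will keep Keima, calling its result delivery only if export is negligible.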